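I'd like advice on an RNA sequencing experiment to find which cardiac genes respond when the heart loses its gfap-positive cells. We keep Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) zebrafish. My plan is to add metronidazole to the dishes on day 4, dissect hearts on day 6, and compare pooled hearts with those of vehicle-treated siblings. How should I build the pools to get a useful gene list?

Change the delivery first, because bathing also kills central nervous system cells, which would confound your gene list. Caudal vein injection ablates the cardiac cells without detectable retinal loss, although that sparing rests on sparse fluorescence readings from possibly preselected larvae. Inject light-protected 10 mM metronidazole on day 4, giving controls DMSO. Pool only hearts from larvae whose mCherry is lower in the heart and unchanged in the retina relative to controls. Build additional pools after laser-ablating the same cells on day 5, with gfap-negative cardiac targets as controls. Pursue the genes that shift the same way after both treatments.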